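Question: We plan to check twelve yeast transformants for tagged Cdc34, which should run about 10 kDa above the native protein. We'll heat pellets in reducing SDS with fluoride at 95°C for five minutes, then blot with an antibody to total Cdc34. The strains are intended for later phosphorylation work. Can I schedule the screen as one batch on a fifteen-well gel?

Best answer: You are relying on a single preparation, which matters whenever it can hide the feature being scored. Cdc34 offers an example, since hot SDS extraction can, for unknown reasons, remove its phosphoserine 97 signal despite inhibitors. A blank with that antibody calls for comparison with unheated glass-bead lysis of the same culture.

That false negative needs a phospho-specific readout, however. You are scoring size with a total antibody, and total Cdc34 remains readily detectable in hot extracts. What the strains will be used for later doesn't affect this screen.

So yes, extract all twelve together as planned. Run them with a ladder and the untagged parent, and keep those showing the larger band.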